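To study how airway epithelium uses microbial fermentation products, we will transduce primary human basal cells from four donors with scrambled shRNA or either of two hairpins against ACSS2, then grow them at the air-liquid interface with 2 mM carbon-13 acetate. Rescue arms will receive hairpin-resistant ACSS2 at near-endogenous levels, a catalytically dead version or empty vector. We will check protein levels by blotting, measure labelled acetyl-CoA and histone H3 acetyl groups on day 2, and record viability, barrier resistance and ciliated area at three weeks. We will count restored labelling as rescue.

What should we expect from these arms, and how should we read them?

Both hairpins should lower labelling of acetyl-CoA and H3 acetyl groups, with active ACSS2 restoring it and the dead enzyme resembling empty vector. I would not expect labelling to vanish. Mitochondrial ACSS1 can also activate acetate, contributing to whole-cell acetyl-CoA and reaching histones through citrate export. Total acetylation may barely move, because glucose can supply the missing carbon.

Two hairpins and near-endogenous rescue deal reasonably well with off-target effects and overexpression, while the scrambled and empty-vector arms cover transduction. The sodium accompanying 2 mM acetate is negligible in culture medium, and the isotope itself should be harmless.

My main concern is that the acetate is a treatment as well as a tracer. At this concentration it can enlarge the acetyl-CoA supply and may signal through short-chain fatty acid receptors. Meanwhile, ACSS2 also recaptures acetate released inside the cell by deacetylation. Since every arm receives acetate, poor ciliation after knockdown could reflect either failure to use the supplied fermentation product or loss of that internal recycling. Active enzyme would rescue both, and the dead enzyme neither. I cannot predict which will dominate, and the three-week outcomes may not change at all.

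Restored labelling on day 2 is also close to a direct assay of the enzyme you put back. It establishes biochemical rescue, but cannot show that a later barrier or ciliation defect was caused by ACSS2 loss.

I would keep these arms and add scrambled and knockdown cultures from each donor without added acetate, for the three-week measurements. Judge rescue separately for each outcome, comparing within donors and treating four as your sample size. A defect shared by both hairpins and corrected only by active enzyme supports a catalytic requirement, provided viability holds. Attribute it to use of external acetate only if adding acetate has an effect that knockdown diminishes.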